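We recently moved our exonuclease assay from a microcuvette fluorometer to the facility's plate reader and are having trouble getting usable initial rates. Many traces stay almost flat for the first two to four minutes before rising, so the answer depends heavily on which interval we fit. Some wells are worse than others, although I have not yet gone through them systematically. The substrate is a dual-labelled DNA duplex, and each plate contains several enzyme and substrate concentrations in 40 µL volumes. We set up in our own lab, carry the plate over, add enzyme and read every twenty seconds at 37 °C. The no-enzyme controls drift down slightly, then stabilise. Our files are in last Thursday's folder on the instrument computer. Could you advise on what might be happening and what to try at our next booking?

Most likely the plate is still warming to 37 °C. The enzyme speeds up as it warms, and many dyes dim, which would explain both the lag and the downward drift in your controls. These are the causes I would consider, in order:

1. Warming should produce a lag that ends as the controls settle, often sooner in edge wells. Incubate the sealed plate in the reader for ten minutes, or until the baseline is flat. Bring the enzyme to temperature just before use and add it quickly with a multichannel.

2. Poor mixing or bubbles would give erratic differences between replicates. Spin the plate before warming, add 10 µL enzyme to 30 µL rather than a tiny droplet, mix without expelling air and shake for five seconds.

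3. The reaction may have a real lag if several nucleotides must be removed before dye and quencher separate. This is less likely if your cuvette traces rose immediately at the same concentrations. You would then fit the later linear phase, or use a substrate that reports the first cleavage.

Before your booking, arrange Thursday's raw traces by plate position, then by enzyme concentration. A pattern by position points to temperature, random scatter to mixing, and longer lags at low enzyme to either a real lag or drift masking a slow rise. Subtracting the matching controls helps separate those last two.

At the booking, run one middling condition in six wells spread between edge and centre, with no-enzyme controls. Do this once as usual, once prewarmed, and once prewarmed with the better mixing. If the lag survives, run the same solutions in your cuvette. A lag in both implicates the reaction, while one confined to the plate makes a non-binding plate and 0.01% Tween-20 worth trying.

If the plate cools too much during additions, start fewer columns at a time or work entirely at room temperature. Treat Thursday's rates as provisional, since the faster wells may have used considerable substrate while warming.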